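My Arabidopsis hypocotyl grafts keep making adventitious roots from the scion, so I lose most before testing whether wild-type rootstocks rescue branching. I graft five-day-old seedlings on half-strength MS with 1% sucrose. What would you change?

I'd drop the sucrose first, since it encourages scion rooting. Let the grafts heal on a nylon membrane over two layers of filter paper dampened with sterile water, or use 0.5% sucrose on firm agar if survival suffers.

Cut high on the hypocotyl with a fresh blade, remove both cotyledons so the scion lies flat, and butt the ends squarely together. Poor contact promotes rooting, and excess water floats the pieces apart. Keep the sealed plates vertical for about a week, ideally at 25 to 27 °C.

From day 4, trim scion roots every couple of days and discard persistent rooters. Keep the union above the compost when potting, and recheck at harvest. Include self-grafts of both genotypes, and make about twice as many grafts as you need.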